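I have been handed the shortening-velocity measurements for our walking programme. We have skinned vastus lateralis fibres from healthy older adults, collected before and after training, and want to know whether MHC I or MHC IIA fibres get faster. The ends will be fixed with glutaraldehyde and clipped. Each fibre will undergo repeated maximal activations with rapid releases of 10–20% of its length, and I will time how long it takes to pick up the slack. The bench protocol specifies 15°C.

Is there any reason to depart from 15°C? Cooling can be needless when fibres are held essentially isometric. With fixed ends, a first activation in the cold and oscillations around 0.05% of length, both types generally tolerate about three minutes at 37°C. In that setting, assuming that most fast fibres will fail leads to wasted tissue or an unnecessarily cold measurement.

My releases are 10–20% of fibre length, hundreds of times larger, and each fibre must repeatedly shorten and redevelop force. Fixed ends alone give me no grounds to expect the same survival at body temperature. The usual caution applies, and our question only needs a consistent comparison between two time points.

I will keep 15°C and run ordinary slack tests. For every fibre I will use the same starting sarcomere length, plot release distance against the time to take up slack, and divide the slope by fibre length. I will watch tension and striations for deterioration, type the fibres afterwards, and take the allowance for losses from our own slack-test records. The results will be reported as velocities at 15°C.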